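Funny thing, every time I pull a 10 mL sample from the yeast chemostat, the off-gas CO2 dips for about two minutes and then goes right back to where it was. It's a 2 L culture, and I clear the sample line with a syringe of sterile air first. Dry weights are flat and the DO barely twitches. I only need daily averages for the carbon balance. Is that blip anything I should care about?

No, that blip is harmless. The air you push through the sample line briefly dilutes the CO2 in the headspace, and opening the port can also disturb the pressure and flow to the analyser. A couple of minutes is a reasonable time for that to flush through, and your flat dry weights and steady DO say the cells haven't noticed.

Even if the signal fell to zero for the whole two minutes, it would lower the daily average by only 0.14% per sample. The 10 mL you remove is just 0.5% of the culture, so a few samples a day are no concern either.

Keep sampling as you are and leave the dips in the average. If you want a CO2 value to pair with a particular dry weight, use the ten minutes or so just before you clear the line.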